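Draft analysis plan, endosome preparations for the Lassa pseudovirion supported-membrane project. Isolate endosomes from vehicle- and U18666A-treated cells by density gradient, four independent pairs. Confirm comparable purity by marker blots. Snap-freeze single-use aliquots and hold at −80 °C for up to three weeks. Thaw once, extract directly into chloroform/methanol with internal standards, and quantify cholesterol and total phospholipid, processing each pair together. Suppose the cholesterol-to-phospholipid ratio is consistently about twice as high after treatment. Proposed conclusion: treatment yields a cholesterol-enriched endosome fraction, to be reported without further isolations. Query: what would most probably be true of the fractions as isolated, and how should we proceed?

Is a twofold rise plausible? Yes. U18666A inhibits NPC1, so cholesterol accumulates in late endosomes and lysosomes. The direction and size both seem reasonable to me.

Could the gradient select different organelles after treatment? Lipid loading can change buoyancy, so the collected band may hold a somewhat different population. That would matter for a claim about every endosome in the cell. Your claim concerns the fraction obtained. Comparable marker blots also make it unlikely that cholesterol-rich plasma membrane explains a consistent doubling.

What happens in the freezer? Freezing and thawing can rupture vesicles, spill their contents and scramble the leaflets. Does any lipid leave the tube, though? It doesn't. You extract the thawed aliquot directly, with no spin or wash that could discard fragments. Broken membranes contribute their lipid just as intact ones do. Oxidation and hydrolysis should be slight over three weeks at −80 °C with one thaw. They would have to be large and specific to one treatment to create this result.

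Might extraction distort the ratio? Cholesterol and the major phospholipids both recover well in chloroform/methanol. Internal standards track losses, and paired processing limits batch effects. Taking a ratio cancels differences in yield. Treatment may also raise endosomal phospholipid, but that would shrink the ratio rather than inflate it.

Does it matter which membrane holds the cholesterol? Much may sit in internal vesicles, so I couldn't infer a doubling in the limiting membrane where Lassa fuses. The proposed conclusion doesn't say that.

The treated fractions most probably had about twice the cholesterol per phospholipid when they were isolated. With four consistent independent pairs, I am confident in that reading. Go ahead and report a cholesterol-enriched endosome fraction without further isolations.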